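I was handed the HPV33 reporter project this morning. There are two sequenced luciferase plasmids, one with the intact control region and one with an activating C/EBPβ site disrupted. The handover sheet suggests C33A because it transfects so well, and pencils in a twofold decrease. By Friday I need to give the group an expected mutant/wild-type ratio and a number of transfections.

Before I predict anything, can these cells activate through this site? Probably not. In C33A I should write down a ratio near 1, even though the same mutation can cost about three quarters of the activity in HeLa. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ. That explanation is untested, but whatever the cause, repeats cannot uncover a contribution that isn't there.

So I'll look up BRM and BRG1 expression, blot for activating LAP and inhibitory LIP, and pilot both plasmids in HeLa beside C33A, adding keratinocytes if available. My positive control will be an established activating-site mutant. Extra LAP wouldn't settle anything, since it stimulates the promoter even in C33A, perhaps indirectly.

Once a host responds, I'll calculate n ≈ 8(s/d)² + 2 independent experiments, with s its pilot standard deviation of log2 ratios and d the log2 change I want to detect.

On Friday I'll also say that the HPV33 evidence is thin and labs disagree, so our own pilot must confirm these expectations.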